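A hasty reader takes every phage recovered from washed, lysed mammalian cells to have been inside them. Yet phage bound to surface polysialic acid can survive an acid wash and inflate the count. It must be displaced with soluble polysialic acid, and the count from unlysed cells subtracted.

Spectra of purified photosystems invite a similar error. Mutant and wild-type preparations can retain different amounts of loose carotenoid, which looks like a change in their built-in pigments until another gentle gradient removes it. In each case, the instrument adds what lies on a structure to what lies within it.

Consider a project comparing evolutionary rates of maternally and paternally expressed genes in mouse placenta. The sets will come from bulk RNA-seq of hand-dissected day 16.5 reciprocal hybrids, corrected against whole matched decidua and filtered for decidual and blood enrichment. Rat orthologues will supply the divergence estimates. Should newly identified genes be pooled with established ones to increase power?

Pooling assumes that the new genes owe their bias to fetal cells. But maternal cells cling to invasive trophoblast as phage clings to a membrane, and, as with the spectra, subtraction cancels only what the reference contains in proportion. The surplus is always maternal. The comparison could therefore end up setting uterine genes against paternally expressed ones.

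A corrected genome-wide ratio of 50:50 gives no assurance here. The narrow maternal contact zone is probably swamped by other cells in whole decidua, allowing its characteristic genes to escape both correction and filters. Strong bias in both crosses then demonstrates no allelic preference in trophoblast.

Interlocked tissues cannot simply be rinsed apart, so the remedy differs from those above. Map each new maternal candidate in tissue sections, then measure its alleles in cultured trophoblast or genotyped fetal cells. Run the rate analysis on validated genes, admitting new maternal ones only when fetal bias is confirmed.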